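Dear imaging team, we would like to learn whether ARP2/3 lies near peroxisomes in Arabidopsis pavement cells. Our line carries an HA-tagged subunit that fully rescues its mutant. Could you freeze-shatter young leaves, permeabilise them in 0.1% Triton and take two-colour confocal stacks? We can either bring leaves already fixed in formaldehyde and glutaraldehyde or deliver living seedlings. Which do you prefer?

Thanks for asking first. Most people would worry that the tag disables the protein, but your rescue answers that.

Our concern is that a surface-bound target must sit through a treatment meant to dissolve something else. Such treatments often take fragile material too, which then appears never to have existed. In ancient DNA sequencing, enzymes added to destroy unwanted by-products can likewise erase chemical damage that proves a sample's age, while yields look normal.

Triton is there to admit antibodies, but it can also wash ARP2/3 out of aldehyde-fixed cells, even though the complex withstands 1% Triton in microsomes. Your peroxisomes could look falsely bare.

Please bring living seedlings, so that we can anchor the complex first with the crosslinker MBS. We will give 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde, both with 0.05% Triton. Your permeabilisation is then tolerated, whereas merely switching to saponin is untested. The evidence is qualitative, so include spare seedlings and untagged plants for a pilot with and without MBS.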